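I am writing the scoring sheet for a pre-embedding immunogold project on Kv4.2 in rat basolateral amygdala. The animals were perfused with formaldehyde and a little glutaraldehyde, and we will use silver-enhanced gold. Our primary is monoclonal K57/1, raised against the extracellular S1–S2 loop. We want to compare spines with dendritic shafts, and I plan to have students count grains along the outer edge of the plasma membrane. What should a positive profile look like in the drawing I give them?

Draw the grains on the cytoplasmic side, along the extrasynaptic membrane of shafts and spines. That is where K57/1 labels in aldehyde-fixed rodent amygdala, despite its extracellular immunogen. Students counting only the outer edge would discard most of your signal.

Large grains and oblique cuts do not account for this, because the antibody also gives peroxidase product inside dendrites and labels the protoplasmic face of freeze-fracture replicas. The cause is unknown, and the evidence is qualitative and limited to this clone, so check your own preparation before finalizing the sheet:

1. Permeabilize pilot sections by sucrose cryoprotection and freeze-thawing.
2. Tally grains on both sides of cleanly cross-sectioned membranes.
3. Compare side and distribution with an antibody to the intracellular Kv4.2 C-terminus, run in parallel.
4. Confirm the compartment with peroxidase.
5. Process knockout and wild-type mouse tissue identically.

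Accept the inner labeling if it matches the second antibody and disappears in the knockout, then set your counting zone accordingly. Give the predicted epitope its own symbol in the drawing, since none of this overturns the channel's native topology.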